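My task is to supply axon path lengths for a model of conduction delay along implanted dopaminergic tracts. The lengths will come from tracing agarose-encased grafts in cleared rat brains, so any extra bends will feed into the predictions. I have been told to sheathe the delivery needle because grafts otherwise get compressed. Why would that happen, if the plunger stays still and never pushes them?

The cause isn't established. Open needles can core soft tissue, and soft gels buckle when loaded end-on, so brain entering the bore might push on the column from below. Loading and friction during release are also candidates, and I wouldn't expect a sheath to cure those.

What I have to plan around is the outcome. Open-needle delivery into rat brain occasionally compacts the aggregate and leaves the axons wavy from the outset, as seen in sparse, descriptive histology. My model would treat those surgical bends as the tract's natural geometry. Sheathed grafts retain distinct cell body and axon zones without visible compaction, though those few observations lack a side-by-side control.

So I'll heat-seal one end of 2 cm of Isoplast 2510 tubing, trim the seal to 0.5 mm and slit it lengthwise three times. That goes over each loaded needle before I descend through the opened dura. At depth I'll fix the needle, tug the sheath up to split the seal, and withdraw both while an arm holds the plunger still.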